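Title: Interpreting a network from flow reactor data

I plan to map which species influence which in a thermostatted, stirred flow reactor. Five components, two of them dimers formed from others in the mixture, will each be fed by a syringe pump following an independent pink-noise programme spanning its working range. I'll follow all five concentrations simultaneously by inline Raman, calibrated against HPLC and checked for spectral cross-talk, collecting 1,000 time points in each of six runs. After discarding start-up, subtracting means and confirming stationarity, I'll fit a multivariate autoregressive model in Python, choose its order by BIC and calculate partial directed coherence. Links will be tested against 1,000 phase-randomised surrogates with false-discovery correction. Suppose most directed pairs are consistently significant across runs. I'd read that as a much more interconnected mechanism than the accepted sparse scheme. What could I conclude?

Your reading depends on whether a sparse mechanism could produce a dense graph through this analysis. Spectral overlap, temperature changes and start-up drift could all create links, but your calibration, thermostat and stationarity checks make those unlikely explanations. Pink noise is not necessarily a problem either, because independent, autocorrelated inputs can largely be accommodated with enough lags.

The more serious difficulty is that partial directed coherence was built for linear systems. It separates direct from indirect influence only insofar as a linear model accounts for the intervening variables. Dimer formation normally depends on a squared concentration or a product of concentrations, and you are driving the feeds across their whole working ranges, where a linear approximation may be poor. A dimer then carries information about nonlinear terms missing from the model. Its history can improve predictions of another species without any direct reaction between them, though findings are mixed on whether this makes a sparse network look dense. Neither subtracting means nor choosing the order by BIC supplies those terms.

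The reactor can add further apparent links. Unless total flow is fixed, each pump changes the washout of every species. Also, if material passes through an intermediate between successive spectra, an indirect route can look direct.

Your surrogates do not resolve this. Randomising each channel independently destroys the real coupling too, so you test against unrelated signals, which the accepted scheme would never produce. False-discovery correction cannot repair that mismatch, and systematic errors would recur in all six runs.

I would conclude only that the concentrations help predict one another under this forcing. I am fairly sure the risk of false links is too high to infer a denser mechanism, although their number depends on the kinetics. Make one addition: simulate the accepted nonlinear scheme over plausible rate constants, using your actual pump programmes, sampling interval and measurement noise, then apply the identical analysis. If that also yields a dense graph, density is no evidence against the scheme. Links consistently stronger than those simulations produce would be candidates for additional chemistry.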